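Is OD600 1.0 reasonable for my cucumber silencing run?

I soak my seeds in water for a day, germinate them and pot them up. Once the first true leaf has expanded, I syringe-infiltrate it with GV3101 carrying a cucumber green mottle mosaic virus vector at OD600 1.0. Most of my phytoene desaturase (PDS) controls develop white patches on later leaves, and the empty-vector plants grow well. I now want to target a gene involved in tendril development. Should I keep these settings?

White patches like yours appear after Agrobacterium delivers the vector into the infiltrated leaf. The virus then travels into new growth, where the plant's silencing machinery degrades PDS transcripts. Protective carotenoids decline, and the tissue bleaches in the light. Your controls therefore show that delivery and spread are working, and you can keep OD600 1.0.

That density can be far too high when germinated seeds lie in the bacterial suspension for many hours. Under those conditions, silencing often peaks nearer 0.4. Your seeds, however, soak only in water. The plants first meet Agrobacterium during a brief infiltration of an expanded leaf, which is the use for which 1.0 is customary.

I would run the new target as follows.

1. Grow the target, PDS and empty-vector strains under antibiotic selection at 28°C for about a day.
2. Pellet the cells and take them up in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
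3. Bring each to OD600 1.0. For example, 4 mL of a suspension reading 2.5 needs 6 mL of buffer. Rest the suspensions at room temperature for two to three hours.
4. Infiltrate the underside of the first true leaf with a needleless syringe, using plants of the same age as before. Change gloves and syringes between constructs.
5. Grow all the groups under the same conditions without letting them touch, and use bleaching in the PDS group to judge when to begin sampling.
6. Compare target expression in young tendrils with that in empty-vector plants by RT-qPCR, and score tendril development in both groups.

Give that last step some care, because bleached leaves on a control plant cannot establish how strongly a different gene is knocked down in tendrils.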